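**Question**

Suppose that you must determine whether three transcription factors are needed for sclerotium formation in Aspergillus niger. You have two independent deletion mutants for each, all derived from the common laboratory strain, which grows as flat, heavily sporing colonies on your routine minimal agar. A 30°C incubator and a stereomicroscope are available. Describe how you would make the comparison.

**Model answer**

The task is to detect a defect in a process that routine conditions never engage. When nothing calls on a system, intact and damaged versions look alike. Steroid-weakened muscle in resting zebrafish larvae, for example, can look normal until warming makes them swim, probably because only then are the fibres strained.

Routine agar is the resting condition here. Parent and mutants would all score zero, so a required gene could be dismissed or the trait judged unmeasurable.

The trait can be scored, using an empirical treatment whose mechanism is unknown. I would pour separate plates of malt extract agar containing 1% (v/v) Triton X-100, since the detergent fails to induce on minimal or complete medium. I would spread about 25 conidia per plate, within the working range of 25–100, and count sclerotia per colony after six days at 30°C. Each of three runs would include the parent, and a mutant's zero would count only if the parent responded and the mutant grew adequately.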